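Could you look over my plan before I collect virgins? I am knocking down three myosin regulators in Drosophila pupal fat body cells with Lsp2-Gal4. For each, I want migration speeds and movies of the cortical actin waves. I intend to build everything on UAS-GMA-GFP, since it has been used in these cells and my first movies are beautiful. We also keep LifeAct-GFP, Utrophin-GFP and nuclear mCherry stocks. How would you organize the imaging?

Your speeds would all come from cells expressing GMA-GFP, which itself changes how fast these cells move, apparently slowing them. The mechanism is unknown. It lacks the stable meshwork, thick bundles and internal rings that accompany slowing by Utrophin-GFP, so beautiful movies and earlier use cannot clear it. Build your stocks on LifeAct-GFP, which has no significant effect on speed with this driver.

Real knockdown effects can be just 15%, so establish your baseline first.

1. Cross Lsp2-Gal4 to give nuclear mCherry alone and nuclear mCherry plus LifeAct-GFP.
2. Start with about 20 pupae of each, roughly 16 hours after puparium formation. Record for three hours at 90-second intervals. A low-magnification widefield microscope is enough.
3. Follow nuclei automatically in Z projections, keep tracks of at least 90 minutes, and repair mistakes.
4. Take path length over duration for each cell and average per pupa. Divide the reporter mean by the control mean and subtract one. Put a confidence interval on this bias, with pupae as replicates.
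5. Compare within one body region. Expect around 3 µm/min in the head and thorax and 2.3 µm/min in the abdomen. Do not mix in movies taken every five minutes, which read slower.
6. On the confocal, image horizontally moving cells every 30 seconds for 20 minutes. Look for about two waves per cell, peaking at the rear, and a shifting mesh over only part of the cortex.

Proceed to the knockdowns if the dynamics are normal and the interval excludes a bias large enough to matter to you. A nonsignificant test alone does not show that LifeAct is inert. The recommendation rests on particular transgenes, and expression level may contribute, so recheck if you switch insertion or fluorophore.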